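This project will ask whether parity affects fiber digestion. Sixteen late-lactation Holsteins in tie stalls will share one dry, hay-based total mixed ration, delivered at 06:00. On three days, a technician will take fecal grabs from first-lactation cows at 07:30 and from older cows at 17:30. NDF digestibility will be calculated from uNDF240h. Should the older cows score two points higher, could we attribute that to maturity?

Review: The groups differ in when they are observed as well as in the trait of interest. Whenever the measured quantity follows a daily pattern, such a design adds the gap between two hours to any gap between groups, and no statistical model can separate them afterward.

Fecal uNDF240h follows a pattern of this sort, probably owing to irregular passage of digesta. The younger cows would be sampled 1.5 hours after feeding and the older ones at 11.5 hours. That favors the older cows by enough to supply your entire effect, so maturity could get credit for the technician's timetable.

In cows fed this way, both the marker and the fiber digestibility computed from it tend to reach their minimum within four hours of delivery and are near their maximum at twelve. Please sample both groups around 14:00 on each of the three days, alternating between younger and older animals. Eight hours should approximate the daily mean. If two rounds are affordable, sample all sixteen at 18:00 and at the next 06:00 feeding, and average within cow.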